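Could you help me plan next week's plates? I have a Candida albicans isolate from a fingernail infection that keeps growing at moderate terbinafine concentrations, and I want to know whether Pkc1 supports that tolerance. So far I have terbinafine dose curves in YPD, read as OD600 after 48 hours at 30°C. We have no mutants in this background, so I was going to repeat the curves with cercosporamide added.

Use staurosporine instead. Cercosporamide is more selective, but it can miss Pkc1's contribution with terbinafine and reportedly even protects hypersensitive mutants from that drug. Its success with other ergosterol inhibitors does not carry over.

Titrate staurosporine alone from about 5 to 1,000 ng/mL and take the highest dose preserving about 90% of growth. Repeat your curves with and without it, dividing each blank-corrected series by its own terbinafine-free control. The evidence is narrow, so check that the inhibitor does not improve growth under terbinafine. Confirm any sensitization genetically, because staurosporine inhibits many kinases.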